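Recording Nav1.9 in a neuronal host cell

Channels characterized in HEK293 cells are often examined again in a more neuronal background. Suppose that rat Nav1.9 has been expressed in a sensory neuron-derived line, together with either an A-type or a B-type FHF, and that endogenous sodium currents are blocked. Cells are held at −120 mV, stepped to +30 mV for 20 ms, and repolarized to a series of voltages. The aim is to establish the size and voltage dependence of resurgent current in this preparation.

Three currents must be distinguished by their timing. The tail is almost immediate. FHF-mediated resurgence follows, peaking in about 2 ms. A third current develops over tens of milliseconds, does not decay, and requires no FHF. Its voltage dependence suggests window current, although that mechanism is an inference.

An unrestricted peak search can select the third component and report resurgence in cells that have none. Treating that component as a baseline produces the opposite error, because little of it is present when resurgence peaks.

Begin by superimposing normalized A-type and B-type records to identify the early hump missing from the latter. Define a fixed interval that opens when B-type tails have largely subsided and closes before the slow current emerges. A 4 ms start is workable but may miss about a fifth of the peak, so open it sooner where possible. At each voltage, calculate:

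Resurgence (%) = 100 × (largest leak-subtracted inward current in the interval)/(peak transient current).

These timings describe human channels in HEK293 cells at room temperature with internal fluoride, and need confirming here. During a 1 s repolarization, the hump should vanish while the slow current remains. Tabulate the two separately.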